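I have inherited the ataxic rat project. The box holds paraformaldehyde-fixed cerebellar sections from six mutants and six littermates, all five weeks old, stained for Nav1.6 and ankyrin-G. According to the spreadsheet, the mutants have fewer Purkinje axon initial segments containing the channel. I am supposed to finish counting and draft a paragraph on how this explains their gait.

Before writing, I need to know whether those blank segments are really empty. Paraformaldehyde or a weak antibody can hide Nav1.6 unequally between genotypes, so even "reduced levels" would overstate things. I'll fix new animals with glyoxal and pilot better antibodies until nearly every control segment stains. The whole gap could close. Ankyrin-G crowds the granule layer, so I'll find segments by their surrounding Kv1.2-positive pinceaux, confirm both genotypes have these, and calculate each rat's percentage positive. This approach comes from mice, so my pilot must also show that it works in rats.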